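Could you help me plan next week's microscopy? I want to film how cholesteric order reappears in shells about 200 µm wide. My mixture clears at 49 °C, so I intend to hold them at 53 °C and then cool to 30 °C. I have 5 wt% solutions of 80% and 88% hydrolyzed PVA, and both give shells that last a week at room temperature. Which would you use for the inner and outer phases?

Shells that keep well in 80–89% hydrolyzed PVA can still burst within seconds of cooling out of the isotropic phase, exactly when you want to film. I would use neither solution.

Dissolve a 98% or 99+% grade at 90–95 °C and use 5 wt% in both phases. Expect little or no anchoring change before clearing, and save your current stocks for work below 49 °C. This advice rests on qualitative evidence from one family of mixtures, so cycle a small sample first, counting intact shells before heating and after cooling.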